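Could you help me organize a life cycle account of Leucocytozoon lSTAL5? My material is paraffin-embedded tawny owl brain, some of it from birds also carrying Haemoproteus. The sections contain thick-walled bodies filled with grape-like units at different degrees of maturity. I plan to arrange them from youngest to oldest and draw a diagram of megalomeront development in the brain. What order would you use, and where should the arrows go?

Settle what the bodies are before drawing arrows. With lSTAL5 in tawny owls, apparent meronts can crowd into a blood vessel whose wall looks like a capsule. Your units could then be separate parasites of differing maturity, and ordering them as parts of a growing megalomeront could add an unsupported stage to the cycle. The pattern comes from just a few birds, and the case for vessels in brain is mostly morphological, so examine your own blocks as follows.

1. For coinfected birds, hybridize separate sections with probes for each genus. Positive controls should label, and each body should react with one probe. Set Haemoproteus aside, as its megalomeronts are also thick-walled and have no central body. A Leucocytozoon signal won't tell you the stage.
2. Stain the adjacent section for smooth muscle actin. Retrieve in pH 6.0 citrate at 97 °C for 20 minutes and use clone 1A4 at 1:500. Check that normal vessels label, then score the body's own wall and encircling cells, avoiding capillaries beside it.
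3. Look for flat to cuboidal lining cells, which can hold tiny parasites, and for luminal erythrocytes and branch-like protrusions. Interpret these alongside the stain. Blood also enters ruptured megalomeronts, and there is no settled picture of actin in true ones.
4. Follow each body through more H&E levels, seeking the central body, the enlarged host nucleus that one cut can miss.

Draw a megalomeront where you find a central body inside one enlarged cell. Where there is none, but actin and vascular features agree, draw an intravascular cluster consistent with meronts, noting that a fragmented megalomeront in a vessel remains possible. Describe the remainder without a stage. Order by maturity only within each identified group, and draw no arrow between the groups on this evidence.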